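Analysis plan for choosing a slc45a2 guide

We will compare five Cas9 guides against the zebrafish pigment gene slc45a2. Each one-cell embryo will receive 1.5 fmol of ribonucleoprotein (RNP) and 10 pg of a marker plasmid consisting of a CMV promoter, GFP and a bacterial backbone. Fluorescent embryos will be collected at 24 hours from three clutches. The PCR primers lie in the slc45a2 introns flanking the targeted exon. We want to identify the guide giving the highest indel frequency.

Most people would begin by lysing whole embryos and sequencing the PCR product, and that is the right choice here. It becomes unreliable when the sequence being scored is carried on an injected plasmid. Cytoplasmic copies then probably escape editing and dilute the indel signal, so nuclei must be isolated through sucrose and the RNP dose roughly doubled. Our embryos do contain a plasmid, but it carries neither the target nor the primer sites. All the templates we amplify are chromosomal, so we will use whole-embryo lysate and the ordinary dose.

1. For each guide and clutch, we will pool 20 normally developing, fluorescent embryos. Siblings given the marker and Cas9 without a guide will provide the reference.
2. We will dechorionate each pool and add 400 µL of 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K.
3. Samples will be digested at 55°C for 2–3 hours, with occasional mixing, and heated to 95°C for 10 minutes.
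4. We will amplify about 600 bp around the cut sites, using 3 µL of lysate in a 30 µL PCR, and confirm a single band before Sanger sequencing.
5. We will inspect the reference traces for natural polymorphisms that could affect guide binding or trace decomposition. Reads that are noisy before the cut site will be repeated.
6. Each trace will be compared with its own clutch's reference in TIDE, which we prefer because ICE can miss low indel frequencies.
7. We will rank guides by mean indel frequency and report the individual clutch values alongside it. If every guide saturates, we will repeat the comparison at a lower common dose.

The estimates need no correction for the marker plasmid. A consistently low value in well-injected embryos will be read as low guide activity, and the highest-ranking guide will go forward.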